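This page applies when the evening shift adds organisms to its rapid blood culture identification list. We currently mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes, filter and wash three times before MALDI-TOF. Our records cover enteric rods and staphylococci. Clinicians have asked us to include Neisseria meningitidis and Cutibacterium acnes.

1. Assess buffer tolerance for every new species, because wall structure does not reliably predict it. Expect C. acnes to fail and meningococci to fail often. Both are reportedly lysed and then lost on filtering.
2. Identify colonies first, so that library faults are not blamed on preparation. Handle meningococci in a biological safety cabinet.
3. Run seeded bottles containing blood beside an Escherichia coli control. Outside evidence is sparse and conflicting, so our own check is required.
4. Record agreement with subculture for each species, since a pooled rate can conceal one that never identifies.
5. Investigate repeated failures by treating equal blood-free portions with buffer or saline and filtering both. Compare spectra and calculate recovery as buffer-treated cells retained divided by saline-treated cells retained. Count under the microscope, as plating misses dead cells that could still be identified.
6. If saline succeeds and buffer fails, leave the species off the list. Longer exposure or stronger extraction will not bring cells back, and milder lysis or detergent-free centrifugation needs separate validation.
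7. Always plate untreated broth, anaerobically for C. acnes, to preserve a dependable route to identification.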